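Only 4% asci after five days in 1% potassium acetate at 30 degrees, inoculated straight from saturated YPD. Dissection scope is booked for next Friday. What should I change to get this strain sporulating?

Add a presporulation step in acetate and drop the sporulation temperature to 23 to 25 degrees. Many strains sporulate poorly straight from saturated YPD, and do better when cooler and already respiring.

Start a fresh colony in YPD today. Tomorrow, dilute to an OD600 of about 0.2 in YPA (1% yeast extract, 2% peptone, 1% potassium acetate) and shake at 30 degrees for 13 to 16 hours, to an OD of roughly 1 to 2. Wash twice in water and resuspend at an OD of about 1 in 1% potassium acetate with 0.02% raffinose. Supply any auxotrophic requirements at a quarter of the usual concentration. Aeration matters, so shake 10 ml in a 100 ml or larger flask at 250 rpm. Check from day three, but allow five to seven days for S288C derivatives, which may only reach 10 to 30%.

Meanwhile, streak the strain on YP glycerol. Your 4% shows that some cells are competent diploids, but petites cannot sporulate, so if growth is poor, restart from a colony that grows well there. Running a reliable diploid alongside will tell you whether the strain or the medium is at fault.

As a second route, particularly for BY strains, patch onto fresh GNA plates (5% glucose, 3% nutrient broth, 1% yeast extract, 2% agar) for two successive overnights. Transfer to supplemented 1% potassium acetate with 0.005% zinc acetate at 25 degrees.

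Keep your present culture in the fridge, because 4% is tedious but dissectable if the asci have four spores. Before Friday, try a digestion with 0.5 mg/ml Zymolyase 100T in 1 M sorbitol at 30 degrees, sampling at 5, 10 and 15 minutes, so you can spend your booking pulling tetrads.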